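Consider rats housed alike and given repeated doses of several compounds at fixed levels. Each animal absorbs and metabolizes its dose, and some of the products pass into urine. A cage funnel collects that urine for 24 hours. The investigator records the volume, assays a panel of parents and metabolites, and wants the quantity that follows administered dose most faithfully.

Work with logs of detected values, centered within dose groups. Let u be true urine volume on this scale. Concentration is c = −ku + e, where k runs from zero for flow independence to one for pure dilution, and e covers absorption, metabolism and assay recovery. Recorded volume is v = u + m, where m is collection error.

Amount excreted is then c + v = (1 − k)u + e + m. With independent u, e and m, conversion changes the variance by

(1 − 2k)Var(u) + Var(m).

Thus e is never removed, collection error is always added, and any saving is capped by Var(u), which uniform housing and full-day collection probably keep small. Most of a panel can therefore worsen. Even polar metabolites may lose, or gain only hundredths in R², although that size is tentative.

In observable terms, the change is Var(v) + 2Cov(c,v), which is negative only when the slope of c on v is below −0.5. Estimate that slope for each analyte, and check whether volume trends with dose, which would alter the signal. Keep concentration unless bootstrapping rats within groups shows a convincing R² gain.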